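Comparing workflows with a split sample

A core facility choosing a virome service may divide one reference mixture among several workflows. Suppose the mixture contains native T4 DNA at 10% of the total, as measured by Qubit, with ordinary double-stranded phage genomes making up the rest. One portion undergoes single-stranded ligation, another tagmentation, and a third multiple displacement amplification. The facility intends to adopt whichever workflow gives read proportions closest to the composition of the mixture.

Such a ranking is only as good as the composition assumed. T4 DNA bears glucosylated hydroxymethylcytosine, which seems to depress its Qubit reading about threefold. The mixture therefore holds considerably more T4 than its recipe states.

Correct the reference before scoring anything. Measure thoroughly purified stocks by absorbance and fluorescence, and divide each absorbance-to-dye ratio by the typical ratio for unmodified DNA. Multiply each recipe mass by this factor, then rescale the products to total 100%. With a factor of three, T4 becomes 30 parts in 120, or 25%.

This can reverse the verdict. Ligation recovers T4 reasonably well and should give roughly two to three and a half times the nominal share. Tagmentation yields severalfold less, so it may land near 10% and look accurate because two errors cancel. Displacement amplification causes the truly severe loss, leaving around a hundredth of the ligation share or less.

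The factor is approximate and thinly replicated. A facility can check its choice with a fresh mixture balanced by absorbance, to which no correction is applied.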